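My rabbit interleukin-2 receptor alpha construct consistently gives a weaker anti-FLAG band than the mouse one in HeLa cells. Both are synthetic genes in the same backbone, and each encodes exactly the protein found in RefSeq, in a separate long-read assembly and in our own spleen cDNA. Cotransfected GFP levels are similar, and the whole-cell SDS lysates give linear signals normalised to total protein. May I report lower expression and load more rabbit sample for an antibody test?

Yes, do both. A weak band can be a database artefact when a gene rests on one unconfirmed sequence. This happens with RefSeq rhesus lymphocryptovirus gH, where a probable in-frame assembly error near residue 614 removes a cysteine and sharply reduces expression despite high overall identity. Your proteins already agree at every position with independent sequences, which excludes that cause.

Report lower expression of the rabbit construct under these conditions. For the antibody test, multiply the rabbit load by your mouse-to-rabbit signal ratio, stay within the linear range and state both amounts.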